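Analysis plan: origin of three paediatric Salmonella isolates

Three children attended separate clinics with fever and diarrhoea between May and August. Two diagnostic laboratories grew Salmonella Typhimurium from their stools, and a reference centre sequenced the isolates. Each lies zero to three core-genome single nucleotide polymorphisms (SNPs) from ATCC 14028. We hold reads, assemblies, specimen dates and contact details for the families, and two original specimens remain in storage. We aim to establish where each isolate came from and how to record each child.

The usual first move would be to set a SNP cutoff and attribute anything that close to a control strain to the laboratory. That fails because descendants of ATCC 14028 also occur in patients, livestock, produce and rivers. Stocks commonly differ from each other by a few SNPs, while field isolates can match them exactly. We will therefore assess each child as follows.

1. We will keep three explanations open: contamination or mix-up, laboratory-acquired infection, and infection from food, animals or the environment.

2. We will ask both diagnostic laboratories and the reference centre which controls they actually used, and on which dates. Contamination is unlikely where the strain is absent, and more plausible if control and specimen were handled manually at the same time.

3. We will compare whole assemblies with the reference and other cluster members, after excluding contaminating DNA and sequencing controls. Engineered transposons or markers indicate laboratory origin. Newly acquired natural plasmids or prophages favour time outside, without proving it. Most genomes of either origin have neither, so absence will decide nothing.

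4. We will review the sources, dates and places of related genomes, confirming important details with submitters. Recovery by independent laboratories that do not use the strain supports circulation.

5. We will ask families about food and animals, and about household involvement in laboratory work, practical classes or biological waste transport. Finding no laboratory link will not count as evidence of contamination.

6. We will seek fresh stools for independent testing and otherwise reculture the stored specimens. Resequencing an isolate cannot exclude contamination that happened earlier.

Each child will remain a provisional case unless independent evidence indicates contamination. Interim reports will state that the lineage occurs in both laboratory stocks and real infections, and that the source is unresolved. We will link the children only with epidemiological support, because identical core genomes turn up in unrelated settings.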